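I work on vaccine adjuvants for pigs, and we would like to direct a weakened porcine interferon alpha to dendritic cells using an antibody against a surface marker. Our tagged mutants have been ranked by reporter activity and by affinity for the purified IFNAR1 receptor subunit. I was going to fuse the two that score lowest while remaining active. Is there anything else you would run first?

Low scores like these can come from either failed attachment to cells or failed receptor assembly afterward. An antibody is best placed to repair attachment, and your mutants may still grip IFNAR2 perfectly well.

First titrate them, unfused, alongside wild type on pig cells carrying both subunits. Detect the tag by flow cytometry, subtracting staining on receptor-knockout cells. Prioritize those with sharply reduced cell binding and some high-dose activity. I am extrapolating from sparse IL-12 evidence, so confirm on dendritic cells that EC50(irrelevant-antibody fusion) / EC50(targeted fusion) is well above one.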